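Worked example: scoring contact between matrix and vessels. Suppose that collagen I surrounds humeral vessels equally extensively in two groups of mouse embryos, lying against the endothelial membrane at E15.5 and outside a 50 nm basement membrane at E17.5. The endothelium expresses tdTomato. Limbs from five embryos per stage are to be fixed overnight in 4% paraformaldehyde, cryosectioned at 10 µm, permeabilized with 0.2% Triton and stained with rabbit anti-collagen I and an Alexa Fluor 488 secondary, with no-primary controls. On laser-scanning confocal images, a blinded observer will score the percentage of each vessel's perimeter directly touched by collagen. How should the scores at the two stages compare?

The scores should be about the same, with collagen appearing to touch the endothelium at both stages.

One might expect contact to fall at E17.5, but that requires the microscope to resolve the gap. Confocal resolution is roughly 200 to 250 nm laterally, and worse axially, so the blur is at least four times the 50 nm separation. The collagen and tdTomato signals will overlap whether or not the basement membrane intervenes. Blinding and additional embryos cannot recover that detail. The score therefore measures how much of the perimeter has collagen nearby, which is equal here. Detecting the real loss of contact calls for electron microscopy, ideally with immunogold labelling of collagen I.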